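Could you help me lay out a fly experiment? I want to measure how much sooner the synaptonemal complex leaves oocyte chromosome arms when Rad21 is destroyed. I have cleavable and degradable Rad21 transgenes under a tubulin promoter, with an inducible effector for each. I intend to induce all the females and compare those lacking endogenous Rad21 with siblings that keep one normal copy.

Leave some females of each genotype uninduced, and make them your baseline. This matters most because one normal copy only partly preserves the complex once engineered Rad21 is destroyed. About half the shift persists, so your planned comparison would miss about half the effect. Experience varies from lab to lab, so measure this in your own material by scoring induced heterozygotes separately.

Include null/+ females, whose timing is ordinarily normal, and females expressing each effector without its target. If both match the baseline, neither dosage nor the effector alone is the explanation. Use two cleavage positions as well as degradation, since a consistent direction argues against harmful fragments. Score everything in parallel and blind, including induced females with only engineered Rad21.

Should the effector alone alter timing, address toxicity before continuing. Should only the engineered-only females shift in a sufficient sample, your siblings are acceptable controls. Should the siblings also shift while effector-only females stay normal, treat them as partial loss and calculate effects from the uninduced females.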